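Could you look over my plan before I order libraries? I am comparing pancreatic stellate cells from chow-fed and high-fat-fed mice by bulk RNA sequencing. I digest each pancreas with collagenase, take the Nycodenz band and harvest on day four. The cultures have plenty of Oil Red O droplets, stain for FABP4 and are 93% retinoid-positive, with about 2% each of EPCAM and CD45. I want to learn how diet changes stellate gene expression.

Measure mesothelium before you order anything. These cells from the pancreatic surface can account for about a third of a culture that looks just like yours. They express Fabp4, escape EPCAM and CD45 exclusion, and many appear to pass the retinoid gate. If their share differs between diets, it will look like gene regulation.

1. On day four, stain an aliquot from each mouse for SCA1 to identify fibroblasts and GPM6A to identify mesothelium. Score both against total nuclei.
2. Compare the mesothelial transcripts Msln and Upk1b with the fibroblast transcripts Dpt and Ly6a by qPCR.
3. If you find appreciable mesothelium, sort both diet groups for retinoid-positive, F4/80-negative, SCA1-positive cells. Exclude CD31 and CD45 too, since endothelium and some leukocytes carry SCA1.
4. Repeat both assays. Msln and Upk1b should drop steeply while Dpt remains. At least 90% SCA1-positive and under 5% GPM6A-positive is a sensible, though unvalidated, target.
5. Check Acta2 in sorted and unsorted cultures, because sorting may activate them.

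The one-third estimate rests on little evidence, so let your own counts decide.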